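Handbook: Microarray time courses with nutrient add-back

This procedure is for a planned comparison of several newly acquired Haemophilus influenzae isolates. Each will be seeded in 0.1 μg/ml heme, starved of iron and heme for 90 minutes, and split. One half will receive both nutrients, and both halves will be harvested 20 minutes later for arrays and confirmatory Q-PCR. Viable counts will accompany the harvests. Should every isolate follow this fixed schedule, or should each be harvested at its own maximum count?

Use a fixed schedule, but first establish one seed heme level that gives reliable RNA from every isolate. Harvesting at maximum count offers no protection, because some strains seeded in low heme already give RNA yields too erratic for Q-PCR at their peak.

1. Prepare three independent seeds per isolate at 0.1 μg/ml heme and three at 2 μg/ml. Too little seed heme causes the problem, and the higher level preserves viability and transcript consistency in sensitive strains.
2. Grow them for two hours at 37°C in brain heart infusion containing 10 μg/ml β-NAD. Wash once with phosphate-buffered saline containing 0.1% gelatin to limit heme carryover.
3. Start cultures at about 2 × 10⁷ CFU/ml in that broth with β-NAD, 150 μM deferoxamine and no added heme. Run replete controls alongside to reveal regulation.
4. Count every 30 minutes, continuing in the starved half until at least 40 minutes after the final harvest, here 150 minutes. Growth can look normal for about 90 minutes and then fall by only a third, which an early stop would miss.
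5. At each sampling time, measure RNA yield, spike-in recovery, and hitA or tbp1 normalized to gyrA. Evidence on how early the RNA deteriorates is thin, so any fall in counts calls for checking earlier samples before accepting or rejecting them.
6. If spike-in recovery varies, repair the extraction or use more input first. Some of the scatter could be technical.
7. Retain 0.1 μg/ml if all isolates give consistent RNA and clear regulation, even if counts dip afterward. Extra heme may weaken starvation and shorten the list of responsive genes.
8. Otherwise, use 2 μg/ml for all of them, since different seeds would confound strain and seed effects. If that fails with good spike-in recovery, try more seed heme or a shorter starvation. Commit samples to arrays only when one shared condition passes.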